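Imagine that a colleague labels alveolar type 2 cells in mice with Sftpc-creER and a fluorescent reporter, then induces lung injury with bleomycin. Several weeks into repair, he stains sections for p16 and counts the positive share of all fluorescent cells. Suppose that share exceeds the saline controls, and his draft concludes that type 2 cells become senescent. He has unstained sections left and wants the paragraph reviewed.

The count supports increased p16 in the labeled lineage, but it does not show which cells carry it. During repair, type 2 cells give rise to transitional cells and type 1 cells, and these descendants remain fluorescent. A heritable label reports where a cell came from, whatever it has since become.

Mouse marrow made fatty by repeated mechanical injury shows why this matters. There, adipocytes keep the reporter of their stromal precursors and can account for most of the p16 staining. Whether descendants dominate in these lungs needs its own check.

He should stain the spare sections for p16 alongside markers of present identity, such as pro-SPC for type 2 cells, strong KRT8 for transitional cells and AGER for type 1 cells. He should then calculate the positive fraction within each labeled population, trying z-stacks where nuclei are hard to assign. The type 2 claim stands only if the increase persists in cells that are still type 2 and an arrest or DNA damage marker agrees. Until then, he should report increased p16 in the lineage and leave the source open.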